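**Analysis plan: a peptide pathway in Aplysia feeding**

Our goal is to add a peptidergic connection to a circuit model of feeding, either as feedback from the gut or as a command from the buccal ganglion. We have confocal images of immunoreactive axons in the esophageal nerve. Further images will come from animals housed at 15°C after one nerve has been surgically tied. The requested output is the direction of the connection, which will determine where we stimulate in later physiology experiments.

A next-day analysis could find equal staining around the knot and wrongly give the model a two-way connection. Disconnected axons still hold peptide at that stage, and the accumulation expected from fast transport may never become visible.

We will therefore base direction only on tissue fixed at least 72 hours after surgery, with 72 hours as the primary endpoint. The outcome will be loss of staining, which probably reflects degeneration.

A scorer will grade each segment along its length against the same region of the animal's untied nerve, imaged identically. Reduced staining between ganglion and knot will support a mainly gut-to-ganglion connection, even if the other segment is no brighter than control. Reduction between knot and gut will support the reverse. Unchanged nerves will be classed as unresolved. Residual fibers alone will not justify a second connection, since they may still be degenerating.

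Because the interval has only modest qualitative support, we will include a later group if animals permit. Biocytin backfills with peptide staining in several preparations will check the source before the model is finalized.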